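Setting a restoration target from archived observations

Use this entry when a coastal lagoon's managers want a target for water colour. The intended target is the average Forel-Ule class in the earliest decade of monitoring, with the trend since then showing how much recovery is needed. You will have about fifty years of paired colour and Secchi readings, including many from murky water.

1. Remove off-scale values, then count each year's turbid samples (Secchi depth 2 m or less) and those reaching class 12. Limited coastal evidence shows that valid-looking records can lack classes 12-21 for years.
2. If they are missing, seek equipment records. The brown Ule set may have been seldom used, or the water may have been greener, and counts cannot tell which.
3. Unless records settle such a gap, report the baseline and trend as unresolved, since both could reflect method. Base the target on Secchi depth, stating that it covers clarity only.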